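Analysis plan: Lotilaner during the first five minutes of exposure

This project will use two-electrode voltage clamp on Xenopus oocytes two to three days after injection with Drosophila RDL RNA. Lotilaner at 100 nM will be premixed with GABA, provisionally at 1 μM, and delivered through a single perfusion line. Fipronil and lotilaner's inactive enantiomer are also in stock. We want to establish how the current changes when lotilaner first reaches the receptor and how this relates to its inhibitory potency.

The primary outcome will be the first co-application peak, analyzed alone and allowed to differ from control in either direction. An allosteric antagonist can increase current before it inhibits. We therefore will neither cap responses at 100% nor average successive pulses, which could hide opposing effects.

1. We will measure a GABA concentration-response curve and confirm that the working concentration is around EC10 or lower. This restricts desensitization and keeps potentiation visible.
2. Every onset recording will begin with a never-exposed oocyte. Five 30-second GABA applications at one-minute intervals must yield a stable baseline.
3. Five simultaneous applications of lotilaner and GABA will follow with identical timing. No drug will enter the bath beforehand.
4. Peak and 30-second currents will each be converted to 100 × test current / corresponding current in control pulse five. We will summarize across cells separately for each pulse number.
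5. Additional cells will receive fipronil or the inactive enantiomer. Fipronil should reduce the first response, whereas the enantiomer should stay within about 10% of control. Its chiral purity will be checked, since traces of lotilaner matter at high doses.
6. Potency will be determined in different oocytes, with about 75 seconds of preincubation at each concentration and GABA near EC50.

We anticipate a first lotilaner peak around 130% that decays faster than control but finishes slightly above it. Subsequent peaks should settle around 70%. A preincubation curve would suggest that only about a third of the current remains at this dose, so it will not be used to predict onset.

These expectations rest on limited evidence at a single concentration pair, and a stable recording will be retained whether or not it overshoots. We will draw no conclusions about binding-site movement or about responses in treated parasites.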